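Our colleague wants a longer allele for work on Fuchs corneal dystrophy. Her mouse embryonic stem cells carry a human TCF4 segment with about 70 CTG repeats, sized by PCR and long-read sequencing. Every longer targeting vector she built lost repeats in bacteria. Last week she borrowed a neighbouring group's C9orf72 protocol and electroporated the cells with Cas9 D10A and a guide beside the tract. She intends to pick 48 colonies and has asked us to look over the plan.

She should add a wild-type Cas9 arm now. D10A spares the flanks and can lengthen the C9orf72 hexanucleotide repeat, but that does not carry over reliably to other motifs. At the TCF4 and FXN triplet repeats, nicking may yield nothing, whereas an adjacent double-strand break lengthens a few percent of clones. I recommend the following procedure.

1. Choose a guide that cuts unique sequence about 15 bp from the tract. If possible, try each side separately, because yields can differ.
2. Precomplex about 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, and electroporate two million cells. Use no donor or drug selection. Subclone untreated cells to reveal spontaneous length changes.
3. Plate on feeders, move the cells to gelatin after two days, and pick colonies ten days after electroporation.
4. Pick 200–300 colonies, since 48 could easily miss a rare event. A 95% chance of at least one expansion takes ln(0.05)/ln(1−p) colonies, where p is the expansion frequency. That is about 100 at 3% and 300 at 1%. Revise p after the first plate.
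5. Run PCR across the repeat beside parental DNA and look for larger products. Do not count a blank lane as an expansion, because a primer site may have been deleted.
6. Check each candidate's length, purity and mosaicism by long-read sequencing.
7. Sequence both flanks, expecting small indels at the cut. Save cut but unexpanded siblings as controls for those indels, and make sure the guide site survives before attempting another round.

The evidence is thin and results differ between labs, so this may not hold in her line. Nicks at other positions or on the opposite strand might also work. She can check by sizing nuclease, nickase and untreated clones side by side before scaling up.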